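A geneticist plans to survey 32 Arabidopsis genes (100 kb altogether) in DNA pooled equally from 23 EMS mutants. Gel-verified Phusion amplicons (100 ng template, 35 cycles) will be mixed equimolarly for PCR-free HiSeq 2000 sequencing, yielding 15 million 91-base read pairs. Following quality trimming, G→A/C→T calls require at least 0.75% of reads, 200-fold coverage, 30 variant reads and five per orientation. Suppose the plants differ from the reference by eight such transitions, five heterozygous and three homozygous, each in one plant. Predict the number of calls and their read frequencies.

Let's start with what pooled variant calling was built for: diploid genomic DNA in which each individual contributes equally and both alleles amplify alike. Arabidopsis fits well, being diploid and inbred. First-generation EMS plants can be chimeric, but our mutations are specified as heterozygous or homozygous. We therefore have 46 chromosome copies, giving 2.2% for a heterozygote and 4.3% for a homozygote.

Could sampling lose an allele? At roughly 0.14 pg per haploid genome, 100 ng supplies about 700,000 copies, or 15,000 per heterozygous allele. Sequencing gives us 2.7 Gb over 100 kb, about 27,000-fold before trimming. Even at 20,000-fold we expect roughly 430 heterozygous reads, comfortably meeting the count and orientation filters once the amplicons are fragmented. A plant would need to be underrepresented about threefold to fall below 0.75%, which is well beyond ordinary pooling error.

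Could 35 cycles give us false calls? Phusion makes roughly one error per million bases per doubling, so accumulated errors should be a few thousandths of a percent per site. Even a first-cycle error is diluted among hundreds of thousands of templates. Trimmed sequencing errors run at roughly 0.1% or less for a particular substitution, and requiring both orientations helps remove the occasional noisy context.

So we predict eight calls: five near 2.2% and three near 4.3%, with modest scatter from pooling and amplification, and probably no false positives.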